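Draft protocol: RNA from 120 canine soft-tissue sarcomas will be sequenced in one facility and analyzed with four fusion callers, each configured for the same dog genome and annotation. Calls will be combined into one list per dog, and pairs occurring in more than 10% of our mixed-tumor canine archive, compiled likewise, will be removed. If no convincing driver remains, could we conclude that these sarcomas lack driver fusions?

Comments: Mismatched gene names are the obvious concern, but the shared annotation largely disposes of that. More troubling is that an exclusion list is being built from the union of several opinions. A union collects everyone's errors, so one careless contributor can get a valid item banned.

In human tumors, a single noisy caller can inflate a true driver's archive frequency enough to have it removed. Whether any of yours does so in dogs is only a suspicion, but an empty list could mean either that drivers are absent or that you erased them. To tell which, keep caller support visible and put agreement ahead of frequency:

1. Record the callers behind every pair in both the archive and the sarcomas.
2. Look for removed pairs that have several votes in a sarcoma but owe their archive frequency to one program.
3. Require two votes within a sample as a trial setting, and recalculate frequencies on that basis.
4. Set the cutoff comfortably above any plausible driver prevalence.
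5. Confirm that known canine positives, left out of the archive, pass every filter before interpreting a negative result.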